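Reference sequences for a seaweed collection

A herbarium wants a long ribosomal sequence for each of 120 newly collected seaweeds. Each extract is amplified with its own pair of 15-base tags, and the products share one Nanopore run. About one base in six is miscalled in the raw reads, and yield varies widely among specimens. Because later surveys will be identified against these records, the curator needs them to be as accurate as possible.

Accuracy depends heavily on how reads are assigned. In theory, tags separated by d edits tolerate k errors when 2k + 1 ≤ d, so a spacing of ten appears to permit four. That guarantee covers only correctly located tags with no more than k errors. Noisy reads break both conditions, and admitting four edits can mix species enough to make a consensus about ten times less accurate.

Require both tags to match within two edits. Filter by length and quality, then count what remains. Thirty reads is the minimum, and runs should be planned for 100 or more. Specimens under the minimum may be tried at three edits, after which the remedy is further sequencing. Screen for mixed taxa before building and polishing, since organisms growing on a frond carry its correct tags.

These thresholds have been tested only narrowly, and laboratories disagree about depth. Draw repeated subsamples of several sizes from well-covered specimens and compare their consensuses with independent references. If error is still falling at the planned depth, sequence more.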